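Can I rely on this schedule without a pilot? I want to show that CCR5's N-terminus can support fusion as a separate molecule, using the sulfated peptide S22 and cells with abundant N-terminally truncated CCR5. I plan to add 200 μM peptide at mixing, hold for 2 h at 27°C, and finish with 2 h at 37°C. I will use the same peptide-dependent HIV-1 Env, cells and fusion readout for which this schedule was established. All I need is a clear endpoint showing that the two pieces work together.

Yes. With that Env and those cells, the schedule gives severalfold more fusion than direct coculture with peptide at 37°C, and comes close to the level with intact CCR5. You do not need to establish that again.

Run it this way:

1. Prepare truncated-receptor wells with and without peptide, plus intact-CCR5 wells as a reference. These are the comparisons that answer your question.
2. Add S22 to 200 μM in the peptide wells as you combine the Env cells and targets.
3. Hold all wells for 2 h at 27°C, leaving the peptide in place.
4. Transfer them to 37°C for 2 h.
5. Score fusion, subtract the no-peptide background, and compare the rescued signal with the intact receptor.

Step 2 matters most. It can seem harmless to let the cells pair first and add S22 for the last 30 minutes of the hold, but you would get roughly the fusion obtained with no hold at all. The gain comes from time spent with peptide during the hold, and cooling or contact alone will not supply it. Either shortcut, late addition or going straight to 37°C, would make the separate N-terminus look much less capable than it is.

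Your result will show that the peptide can complement the truncated receptor. It will not measure how efficiently that happens at body temperature, so state the schedule with the figure. You also have no need to prove that fusion is arrested at 27°C, because your conclusion rests on the final amount of fusion, whenever it occurs.

A different Env, receptor density or assay would call for a comparison with direct 37°C incubation. You are changing none of those, so go ahead without a pilot and put the peptide in as the cells meet.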